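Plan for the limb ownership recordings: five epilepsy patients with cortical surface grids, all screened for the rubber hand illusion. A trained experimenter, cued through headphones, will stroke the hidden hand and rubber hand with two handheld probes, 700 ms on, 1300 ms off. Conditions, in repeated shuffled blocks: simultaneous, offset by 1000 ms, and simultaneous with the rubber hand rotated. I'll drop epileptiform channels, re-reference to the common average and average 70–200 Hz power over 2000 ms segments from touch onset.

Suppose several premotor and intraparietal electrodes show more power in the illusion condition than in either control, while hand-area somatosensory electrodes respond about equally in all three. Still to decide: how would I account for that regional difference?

The likeliest account is that somatosensory cortex registers the touch itself, while premotor and intraparietal cortex combine sight, touch and hand position into a representation of one's own hand. The real hand is stroked alike throughout, so somatosensory responses should match. The multisensory areas respond most when both timing and posture agree, and each control breaks one of those.

Could manual timing errors explain this? A cued experimenter probably strays by roughly tens of milliseconds, which is small against the 1000 ms offset and the few hundred milliseconds the illusion tolerates. Each 2000 ms average also spans a full cycle, so small shifts barely alter it. I'll interpret the difference as multisensory integration associated with ownership.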